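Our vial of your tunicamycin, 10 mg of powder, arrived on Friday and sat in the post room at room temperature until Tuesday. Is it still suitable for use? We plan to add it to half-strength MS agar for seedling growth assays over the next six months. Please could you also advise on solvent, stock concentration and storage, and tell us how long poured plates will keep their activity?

Yes, it should be fine. Dry, sealed tunicamycin tolerates a few days at room temperature. Now store it dry and dark at the label temperature.

Dissolve the 10 mg in 2 mL DMSO for 5 mg/mL, warming gently if needed. Add solvent directly to the vial and wear gloves, as it is highly toxic. Freeze single-use aliquots at −20 °C, protected from light, which should cover your six months.

Prepare a 0.1 mg/mL working dilution in DMSO and add it to autoclaved agar cooled to about 50 °C. For Arabidopsis, try 25, 50 and 100 ng/mL, with matched DMSO controls.

Plate life is not well defined, so pour fresh or keep plates dark at 4 °C and use within a week. Including wild type at a fixed dose each time will reveal any loss of potency.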